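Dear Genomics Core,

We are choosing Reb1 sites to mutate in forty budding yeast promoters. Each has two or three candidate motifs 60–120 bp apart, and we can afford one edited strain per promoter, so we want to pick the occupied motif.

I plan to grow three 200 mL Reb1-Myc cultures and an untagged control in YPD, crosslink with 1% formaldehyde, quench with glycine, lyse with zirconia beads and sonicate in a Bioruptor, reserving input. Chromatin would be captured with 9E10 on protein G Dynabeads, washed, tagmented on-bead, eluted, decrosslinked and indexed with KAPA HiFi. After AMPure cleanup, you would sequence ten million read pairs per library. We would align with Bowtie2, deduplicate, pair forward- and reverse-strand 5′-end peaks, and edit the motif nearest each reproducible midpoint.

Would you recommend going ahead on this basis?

Let's sketch one promoter and ask where the read ends will come from. We have Reb1 on one motif, another motif perhaps 60 bp away, and nucleosomes on either side. To choose correctly, our midpoint must land within about 30 bp of the bound site.

Depth should not limit us, since ten million pairs is generous for a 12 Mb genome. Nonspecific capture by 9E10 or the beads is addressed by the untagged strain. Fragment length alone is not fatal either, because many long fragments can locate a site well if their ends scatter evenly around it.

That symmetry is the weak point. Paired strand peaks mark a protein's borders when an exonuclease has trimmed the DNA back to the crosslink, but we have no such step. Our ends are Tn5 insertions, which favour certain sequences and exposed DNA. Reb1 often sits off-centre in a nucleosome-depleted region, so Tn5 may find plenty of open DNA on one side and little on the other. The two offsets then fail to cancel, and the midpoint could drift tens of bases towards an empty motif. All three cultures would share that drift, so it would look reproducible.

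Could the controls correct it? The input represents bulk chromatin, and the untagged sample contains sparse background. Neither reproduces Tn5 cutting around bead-bound Reb1 complexes. Motif quality might break some ties, but we would then be predicting occupancy again. Two occupied motifs could also merge into one peak, leaving us to choose between them almost arbitrarily.

I would make one change before building strains: replace the tagmentation workflow with ChIP-exo, including on-bead lambda exonuclease digestion and its matching library preparation. We can keep the cultures, antibody and untagged control, and strand pairing should then resolve motifs at this spacing. I am confident the present plan would identify bound promoters, and fairly confident it risks choosing the wrong motif in some, although I cannot say how many.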